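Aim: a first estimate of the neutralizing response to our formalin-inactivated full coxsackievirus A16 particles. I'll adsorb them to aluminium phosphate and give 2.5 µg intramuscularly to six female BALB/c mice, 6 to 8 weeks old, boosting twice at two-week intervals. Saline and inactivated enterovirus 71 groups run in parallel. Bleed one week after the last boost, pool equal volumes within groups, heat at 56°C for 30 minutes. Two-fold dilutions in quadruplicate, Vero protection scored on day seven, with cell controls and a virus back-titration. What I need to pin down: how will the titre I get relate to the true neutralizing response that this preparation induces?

Let's follow the response from injection to endpoint. Formalin may alter epitopes, and some antigen may remain unadsorbed, but both are properties of the preparation we want to test. Could the mice simply respond poorly? They would need to largely miss the neutralizing surfaces of a repetitive particle despite three adjuvanted doses. BALB/c mice generally respond well to such antigens, so we have no particular reason to expect that, although their titre will not translate numerically to people.

One week after the second boost, we should have a substantial IgG response. Heating at 56°C removes complement activity while sparing nearly all that IgG. Pooling then gives us approximately the arithmetic mean of the six titres, which favours strong responders. If five mice have titres of 64 and one has 512, the pool is about 140, against a geometric mean of about 90. That difference is less than one dilution step. We would need a much more extreme outlier to change the broad reading, and saved individual sera would reveal one.

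In the wells, antibody must prevent enough infection to keep the monolayer intact for seven days. A little escaping virus can spread, making this a stringent endpoint, and excess challenge virus would lower the titre further. The back-titration checks the dose, while cell controls show that the monolayers lasted. The saline pool reveals nonspecific protection, and the enterovirus 71 pool should show little cross-neutralization.

We should therefore get a fair first estimate of the group's neutralizing response against the challenge strain, with roughly two-fold assay uncertainty and a tendency to sit somewhat above the typical mouse. We can report the reciprocal dilution protecting half the wells as the pooled titre near peak response. It will not tell us how many mice responded or how long the response lasts.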